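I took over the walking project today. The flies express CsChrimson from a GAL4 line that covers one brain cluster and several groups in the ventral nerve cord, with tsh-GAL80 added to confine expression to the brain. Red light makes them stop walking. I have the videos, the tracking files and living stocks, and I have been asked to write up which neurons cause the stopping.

Before crediting the brain cluster, I need to see where the channel is. A cord group could express teashirt and still make too little GAL80 to block its GAL4. Every type in the parent line therefore stays on my list until I see it unlabeled.

I will dissect brains and cords from the experimental genotype, stain for the channel's tag with a counterstain, and check each group against the parent pattern. Any surviving group remains a possible cause of stopping. I will then test an independent, narrower driver for the brain cluster, after inspecting its expression too.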